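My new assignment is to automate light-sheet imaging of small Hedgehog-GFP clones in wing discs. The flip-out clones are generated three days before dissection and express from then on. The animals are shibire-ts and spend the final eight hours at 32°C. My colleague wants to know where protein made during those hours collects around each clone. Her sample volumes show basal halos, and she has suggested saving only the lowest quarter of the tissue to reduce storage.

Before writing a cropping rule, I need to know what those halos contain. Each clone has been secreting for days, so they could consist of older protein that moved, or simply reflect a high cumulative dose. Hedgehog whose expression begins with the block should give puncta weighted toward the apical side, with some basolateral and no basal membrane coating. Cropping would permanently discard much of what she wants, and software cannot tell me the age of her GFP.

The main job is therefore to separate making a clone from switching it on. I will ask for Gal80ts in the cross, with wild-type Dynamin and a red marker expressed in the clones. After recombination, clones can grow silently at 18°C. One move to 32°C then starts both expression and the block. Any heat shock used to make clones could cause early expression, so we must examine discs just before the final shift. We also need unblocked animals and her original design for comparison.

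We will fix without delay, as cooling may restart uptake, and label actin and Patched. I will save whole volumes, lumen included, in steps of about 0.5 µm, flag peripodial clones and select display levels from XZ views.

The pipeline will take its thresholds from uninduced tissue. I will start at a minimum volume of 0.03 µm³ and adjust for our optics. It will calculate each spot's shortest 3D distance to a clone and normalize each disc's histogram to its own total before averaging. Outputs will be per-disc medians, 90th percentiles and fractions in the high-Patched zone. I will check in orthogonal slices that nearly all spots adjoin cortical actin and that internal Patched-positive spots are gone, using a confocal if necessary.

The apical tendency has only qualitative support, so our own comparison must confirm it for clones. Even then, we will have located a tagged, overexpressed protein without showing how it travelled.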